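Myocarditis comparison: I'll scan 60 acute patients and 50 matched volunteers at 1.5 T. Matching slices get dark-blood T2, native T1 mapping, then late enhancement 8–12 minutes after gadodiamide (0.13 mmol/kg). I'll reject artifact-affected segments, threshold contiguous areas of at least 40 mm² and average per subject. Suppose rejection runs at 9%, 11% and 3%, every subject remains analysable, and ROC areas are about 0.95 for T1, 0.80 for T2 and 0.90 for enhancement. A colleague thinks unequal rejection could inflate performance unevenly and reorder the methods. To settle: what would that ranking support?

If this ranking proved wrong despite matched slices and volunteers, the hidden step would be which segments you discarded. Removing falsely bright segments from volunteers, or falsely normal ones from patients, could improve one method's separation without showing in the overall rejection rates.

Consider how much that would have to do. T1 and T2 lose 11% and 9% of segments in acquisition order, or the reverse if your rates follow the ROC order. Either way, two percentage points is a poor explanation for an ROC gap of 0.15, which amounts to a net 450 of your 3,000 patient–volunteer pairs. Every subject remains in every analysis, so no method sheds its difficult patients, and each average still draws on about nine-tenths or more of the segments overall. Rejection can also remove true lesions and lower performance. Enhancement beats T2 while discarding the least, which runs against the proposed inflation.

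T1 against enhancement is closer, at about 150 pairs. A few subjects changing position substantially could close that gap, but rejection would have to be concentrated in those people and favour the correct diagnosis, and nothing you describe suggests that. The more immediate limit is that 0.05 is comparable to the rough sampling uncertainty with 110 subjects. Repeating the comparison on segments accepted by all three methods would answer your colleague cheaply, and I would expect little movement.

I would take the ranking as supporting native T1 as a better discriminator than dark-blood T2, and as comparable to or possibly slightly better than late enhancement, without needing contrast. Unequal rejection is unlikely to have produced that order. The conclusion applies to quality-screened images from acute patients versus healthy volunteers, and a claim that T1 beats enhancement would rest on the paired ROC comparison.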